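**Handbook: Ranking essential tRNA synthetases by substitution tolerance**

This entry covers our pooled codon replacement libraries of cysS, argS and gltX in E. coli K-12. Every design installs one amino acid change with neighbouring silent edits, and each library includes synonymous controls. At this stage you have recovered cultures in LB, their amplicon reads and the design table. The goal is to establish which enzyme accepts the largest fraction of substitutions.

Base the ranking on further growth. Lethal edits linger after recovery and clear at different rates in different genes, so an early ranking can be wrong.

1. Calculate the fraction of synonymous controls detected, because unmade edits also look lethal.
2. Expand overnight, sample generation zero and start three cultures to reveal random variation.
3. Passage at OD600 0.5 or below, carrying roughly 1,000 edited cells per variant to prevent chance losses.
4. Sequence after 5, 10 and 15 generations to follow depletion. Each passage contributes log2(final OD/starting OD).
5. Plot the fraction of edits under about ten reads at matched depth. **Choose one endpoint where every gene has levelled off.** This removes most of the uneven inflation. Fifteen generations is only a lightly tested starting point, so extend if necessary.
6. Divide substitutions present by substitutions designed, requiring the linked silent edits to suppress sequencing errors. Report the decrease since recovery.
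7. Flag declining survivors and rebuild surprising catalytic-site survivors individually, because persistence does not prove function.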